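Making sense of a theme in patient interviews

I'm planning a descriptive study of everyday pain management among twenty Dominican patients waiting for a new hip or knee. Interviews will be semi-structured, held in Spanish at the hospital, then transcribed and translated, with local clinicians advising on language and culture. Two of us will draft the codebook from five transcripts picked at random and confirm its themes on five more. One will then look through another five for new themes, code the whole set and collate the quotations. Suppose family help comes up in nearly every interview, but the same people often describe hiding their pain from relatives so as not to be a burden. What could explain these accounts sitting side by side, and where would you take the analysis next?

The telling detail is that the same people describe both receiving help and hiding pain, so you are looking at a tension within individuals. Could a single coder have created it? That would be plausible for a subtle, inferred theme, but "my daughter bathes me" and "I don't tell her when it hurts" need little interpretation, and two of you will have built and confirmed the codebook. Another coder might shift a few quotations, but both themes would remain.

The likeliest explanation is that receiving help is itself what makes people fear being a burden. Someone who already depends on relatives for transport, money and housework cannot easily hide that need, but can keep quiet about pain. Silence may be a way of caring for the family in return, of preserving a role as parent or provider, or of avoiding further spending on medicines. People may also confide in one relative while shielding another.

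Next, I would build a table with one row per participant, recording what help comes from whom, what is hidden from whom, and the reason given. Read those passages in their full context, returning to the Spanish for words such as "carga" and "aguantar". Compare people who conceal pain with those who speak openly, and look for consequences such as delayed medication or overexertion. A good working theme is that patients ration what they ask of their families.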